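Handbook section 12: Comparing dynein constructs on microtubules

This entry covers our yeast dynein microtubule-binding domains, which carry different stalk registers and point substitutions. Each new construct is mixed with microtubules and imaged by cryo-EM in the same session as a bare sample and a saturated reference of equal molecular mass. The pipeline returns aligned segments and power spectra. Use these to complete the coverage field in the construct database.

Stalk and sequence changes may loosen a domain's pose without detaching it, weakening the 80 Å line despite good coverage.

1. Average all intact segments in real space, because choosing coated ones inflates coverage.
2. Scale axially averaged profiles to tubulin and integrate widely outside the wall, since movement spreads density.
3. Enter coverage relative to bare (0) and saturated (1), so that sessions are comparable.
4. Label dense coats with weak lines "disordered," because the protein is present.
5. Verify these and doubtful failures by co-sedimentation, as this score remains unvalidated.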